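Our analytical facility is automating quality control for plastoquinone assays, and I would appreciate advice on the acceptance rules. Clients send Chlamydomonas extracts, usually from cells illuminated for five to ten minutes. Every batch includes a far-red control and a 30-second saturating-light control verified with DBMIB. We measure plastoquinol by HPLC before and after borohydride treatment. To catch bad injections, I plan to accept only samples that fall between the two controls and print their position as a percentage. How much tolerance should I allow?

Chlamydomonas can hold more plastoquinol after minutes of moderate light than after 30 seconds of saturation, roughly two-thirds of total plastoquinone against a half. Your rule would therefore reject valid samples even with a sensible analytical tolerance. Stored plastoquinone probably exchanges with the active pool during longer exposures, although that mechanism is inferred. DBMIB verifies saturation of the quickly reached pool alone.

Make the first reported field F, the untreated plastoquinol signal divided by the signal after 5 mM NaBH₄. Judge injections by repeatability, and flag F above one beyond measurement error, since that is physically impossible.

Require controls for each strain and growth condition, and print them with the light spectrum, intensity and duration. Next print 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturating controls respectively, with propagated uncertainty. Label this field as an index that can exceed 100%, and never let the software clip or reject it for doing so.

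Advise clients to compare equal exposure times. For reproducible overshoots, suggest a time series including total plastoquinone per cell to investigate recruitment or new synthesis.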